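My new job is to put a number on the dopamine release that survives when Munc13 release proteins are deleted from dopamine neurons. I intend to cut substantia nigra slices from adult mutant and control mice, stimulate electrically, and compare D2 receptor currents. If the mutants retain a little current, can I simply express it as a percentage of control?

That percentage would hide something. In this preparation, the α2 adrenergic agonist UK14,304 reversibly takes away roughly half the mutant current but only a sixth of the control current, possibly by quieting norepinephrine axons. So I can't yet credit the whole remainder to dopamine neurons.

In several cells per genotype, I'll record a baseline, give 1 µM UK14,304 for eight minutes, then switch to the antagonist idazoxan, 1 µM for eight minutes. Recovery separates drug action from a failing cell. Where the drop reverses, I'll report both baseline and drug-resistant amplitudes.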